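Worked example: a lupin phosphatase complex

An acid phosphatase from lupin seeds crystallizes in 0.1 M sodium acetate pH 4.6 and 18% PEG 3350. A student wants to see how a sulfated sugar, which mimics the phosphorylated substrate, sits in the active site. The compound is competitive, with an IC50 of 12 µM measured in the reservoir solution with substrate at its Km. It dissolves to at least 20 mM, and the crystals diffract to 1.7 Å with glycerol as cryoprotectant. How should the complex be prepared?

A hasty answer would move these crystals to a different pH simply because the ligand is sulfated, risking good diffraction for no gain. Such a move is useful when a charged analogue binds weakly where the crystals grow. Potency can change about a hundredfold over 2.5 pH units, so an assay run under other conditions can mislead. One then measures inhibition across pH and soaks where it is strongest. Here, however, the assay was run in the reservoir solution itself. Binding is already tight under growth conditions, and an ordinary soak is appropriate.

1. Convert the IC50 to an inhibition constant. For competitive inhibition, Ki = IC50/(1 + [S]/Km). With the substrate concentration [S] equal to Km, this gives 6 µM.

2. Choose the ligand concentration, [L]. At 2 mM, [L]/([L] + Ki) exceeds 99%. The estimate is optimistic because the lattice can weaken binding, but even a tenfold loss would leave about 97%.

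3. Prepare 2 mM inhibitor in reservoir solution, and confirm that it still reads pH 4.6.

4. Move several crystals into generous drops of this solution at their growth temperature. Start with soaks of 10 to 30 minutes, and shorten them if diffraction suffers.

5. Pass each crystal briefly through the same mixture made up with glycerol, retaining 2 mM inhibitor so that it does not wash out. Cool the crystal in liquid nitrogen.

6. Collect data and calculate an omit map. Look for the sugar ring as well as its sulfate, and use an asymmetric feature to fix the orientation. An isolated tetrahedral peak suggests free phosphate or sulfate and does not justify building the sugar.

Once the density accounts for the entire compound, refine the complex in the usual way.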